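A marker is specific only among the alternatives against which it was tested. Used more widely, it may select other things, which are then added to the intended count.

Collagen on an electrode array taken from the brain is readily scored as scar. But the pia, a healthy surface membrane, is also collagenous, and can come away with the array. Normal tissue then enters the fibrosis score.

Likewise, a PCR band pattern assigns Listeria isolates to serotype 1/2b, although some strains of other serotypes give identical bands after losing or gaining genes. Repeating the test repeats the mistake. As with the array, only independent evidence of identity exposes it.

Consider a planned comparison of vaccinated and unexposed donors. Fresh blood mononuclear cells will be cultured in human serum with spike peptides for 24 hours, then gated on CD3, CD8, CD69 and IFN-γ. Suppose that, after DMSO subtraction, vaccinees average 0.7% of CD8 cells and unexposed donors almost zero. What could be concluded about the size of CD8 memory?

Activation here stands for antigen recognition, as collagen stood for scar and bands for serotype, so any cell activated by another route is miscounted. By 24 hours such a route exists. IFN-γ from specific T cells stimulates MAIT, γδ and NK cells, which may become the majority of producers. They express CD69 and stay largely quiet in DMSO wells and unexposed donors, so they resemble memory. If MAIT cells formed 5% of the CD8 gate and a tenth responded, a true 0.2% would read as about 0.7%.

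The result would establish a response but probably overstate its size. To measure that, repeat with about eight hours of stimulation, or remove TCRγδ+ and Vα7.2+CD161-high cells from the live CD3+ population before gating CD8. Use the remaining CD8 cells as the denominator in both peptide and control wells.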